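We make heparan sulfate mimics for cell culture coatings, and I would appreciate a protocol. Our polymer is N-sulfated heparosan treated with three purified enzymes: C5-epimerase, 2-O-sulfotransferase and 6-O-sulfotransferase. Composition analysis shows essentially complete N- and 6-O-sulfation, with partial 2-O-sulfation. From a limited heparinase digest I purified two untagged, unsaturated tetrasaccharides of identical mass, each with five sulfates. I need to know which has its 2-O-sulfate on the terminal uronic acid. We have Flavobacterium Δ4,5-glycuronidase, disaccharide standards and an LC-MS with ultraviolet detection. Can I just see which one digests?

Yes, that is a suitable test. Resistance becomes unreliable with 3-O-sulfated tetrasaccharides, which often escape glycuronidase despite a free terminal 2-OH, probably in part because some lack a neighboring 6-O-sulfate. Those need a direct test with Δ4,5 2-O-sulfatase. Your polymer never met a 3-O-sulfotransferase, and its glucosamines carry the 6-O-sulfate that the enzyme prefers. The ordinary reading applies.

1. Desalt both fractions and dissolve them at similar concentrations in the buffer recommended for your enzyme.

2. Divide each into two tubes. Add glycuronidase to one and the same volume of buffer to the other.

3. Set up the same pairs for two unsaturated disaccharide standards. Use the N,6-disulfated standard, which should be cleaved, and its 2-O-sulfated counterpart, which should survive. Loss of the latter would suggest contaminating sulfatase.

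4. Incubate everything under the supplier's conditions. Take a sample at the recommended time and another later, so that a slow reaction is not mistaken for no reaction.

5. Run all samples with the same LC-MS method and integrate the parent peaks at 232 nm. Cleavage removes the unsaturated residue responsible for that absorbance, so the signal of a susceptible compound will fall.

6. Confirm any loss by finding the trisaccharide in the mass data. It will be about 158 Da lighter than the parent, will retain all five sulfates, and will barely absorb at 232 nm.

7. Provided the controls behaved, assign a free terminal 2-OH to the isomer that is cleaved and a terminal 2-O-sulfate to the one that survives.

Finally, check the sulfate count. The two glucosamines account for four sulfates, leaving one for the two uronic acids. The cleaved isomer therefore carries it on the internal uronic acid. If a fraction digests partway and then stops, check whether your purification fully separated the isomers.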